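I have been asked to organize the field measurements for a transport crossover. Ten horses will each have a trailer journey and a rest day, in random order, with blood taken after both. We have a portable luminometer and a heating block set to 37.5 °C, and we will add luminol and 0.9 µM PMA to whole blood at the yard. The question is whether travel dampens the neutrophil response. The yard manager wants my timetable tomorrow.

My timetable hinges on when the glow peaks. I cannot borrow a half-hour field schedule from badger work, where the peak comes within 10–15 minutes. With horses and this mixture, I should expect 50–60 minutes. If I packed up early, a response merely delayed by travel would look suppressed. I will allow each tube at least 90 minutes, reading it every five and keeping it warm and dark between readings. Support for that timing is thin, so I will rehearse with a few horses and allow longer if their highest values come near the end.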